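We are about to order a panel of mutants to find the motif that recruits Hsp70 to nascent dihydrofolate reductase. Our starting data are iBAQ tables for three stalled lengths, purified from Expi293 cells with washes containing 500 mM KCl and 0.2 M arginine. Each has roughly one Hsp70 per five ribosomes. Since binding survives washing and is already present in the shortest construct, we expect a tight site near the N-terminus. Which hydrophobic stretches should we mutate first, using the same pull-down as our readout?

Hold the order until you know that Hsp70 touches the chain. Equal recovery at every length also fits binding to the tag or ribosome. Your buffer can dislodge the small subunit, which may leave bridge proteins such as eL24 loose enough to resemble substrates. In that case every mutant would look like wild type, whatever it did in cells.

Start with your existing tables. Express each protein relative to mean 60S iBAQ, and confirm about one chain per particle. Depleted 40S proteins together with eIF6 reveal an open interface. See whether Hsp70 follows eIF6 across constructs, and add a length that can fold if you lack one.

Next comes the deciding experiment, crosslinking mass spectrometry in arginine-free buffer, with all ribosomal proteins and co-purifying factors in the database. Links from the chain to uL29 will show that chain contacts are detectable.

If Hsp70 links to the reductase, prioritise hydrophobic stretches near those positions. If it links only to the ribosome, your readout is probably background. That would not exclude a motif used in cells, but you would need a gentler assay before screening for it.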